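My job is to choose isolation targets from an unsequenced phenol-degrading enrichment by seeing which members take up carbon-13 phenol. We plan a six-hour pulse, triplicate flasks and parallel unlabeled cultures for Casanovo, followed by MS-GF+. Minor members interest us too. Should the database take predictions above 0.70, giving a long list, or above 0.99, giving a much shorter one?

Label passing to secondary feeders would be most people's concern, but the short pulse is there to limit that, and it affects both options equally.

The long list assumes that an extra entry costs nothing. That fails wherever entries contend for a single opening, because whatever fills it shuts out the rest. Rapid test strips can behave this way when one antibody both labels and captures the target. Supplying more labeled antibody weakens the line, probably by leaving the capture antibody nowhere to bind.

For me, the opening is the best match to a spectrum. Doubtful predictions include variants with a real peptide's mass and a few wrong residues, and these can score better than the real thing. The label then points to another taxon or to none. A minor degrader with few peptides could drop off my list, or I could spend months culturing a bystander.

I'll begin with the shorter database. Excluding those variants before the search can win more correct labeled peptides than it forfeits, whereas rejecting their matches afterward wins back nothing. I'll search the predictions above 0.99 as intact peptides at a 1% false discovery rate, and verify the choice with complete searches at neighboring cutoffs. Each isolation target will need three replicated peptides, assigned by lowest common ancestor.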